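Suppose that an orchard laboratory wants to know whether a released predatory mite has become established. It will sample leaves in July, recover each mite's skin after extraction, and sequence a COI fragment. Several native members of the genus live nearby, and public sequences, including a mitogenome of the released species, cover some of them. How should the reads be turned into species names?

Any matching method will borrow names from a collection that is incomplete and was labelled by strangers. If a missing species has been deposited under a relative's name, its members will all receive that name unopposed. Here, natives could be scored as the released mite, making a failed introduction look successful.

Whether these mite records are faulty has to be checked, but ticks show that an exact mitogenome match can mislead: *Ixodes acuminatus* 16S matches JN248424.2, deposited as *I. ricinus*.

The laboratory should therefore begin with the references. It needs several independently identified sequences for every plausible species, with its own vouchers supplying the missing natives. It should build a bootstrapped tree from the amplified region alone, and withhold any record that strays from its species. Reads are then named against the remainder, and confirmed from the mounted skins and a second marker.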